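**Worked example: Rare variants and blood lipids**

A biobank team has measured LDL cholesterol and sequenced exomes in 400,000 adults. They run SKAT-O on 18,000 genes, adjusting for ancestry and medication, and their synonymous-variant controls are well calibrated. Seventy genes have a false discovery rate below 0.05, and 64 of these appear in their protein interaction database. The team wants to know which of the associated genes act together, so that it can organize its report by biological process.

The usual approach is to give the significant genes to a network tool such as HotNet2. Its flaw appears when the association test is underpowered. With a few hundred subjects, only a handful of genes may pass, and diffusion moves too little heat to recover the causal genes left out. The program may not even run on fewer than 20. In that setting, one relaxes the false discovery rate cutoff to 0.5 and takes the top 20 network genes if the list still falls short.

Here, however, 64 network genes already pass at 0.05. The biobank has supplied an ample list of well-supported genes, and the question is how those genes group. The conventional cutoff is therefore appropriate, and the analysis proceeds as usual.

First, confirm the adjusted values. Order the 18,000 p-values from lowest to highest, and let q(i) be the smallest value of 18,000 × p(j)/j at any rank j ≥ i. Retain the 64 network genes with q < 0.05. There is no reason to round the list up to 100, since weaker entries are more likely to be null and can be drawn into subnetworks.

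Second, give each retained gene a heat of −log p, give every other gene zero, and run HotNet2 on the interaction network.

Third, present the subnetworks for all four values of the edge threshold δ. No established rule favors one value, so indicate which groupings hold across them.

Finally, examine the evidence for individual members, because a subnetwork's significance does not extend to each gene within it. List separately the significant genes that join no subnetwork, along with the six absent from the database. Their associations stand regardless of whether they have known partners.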